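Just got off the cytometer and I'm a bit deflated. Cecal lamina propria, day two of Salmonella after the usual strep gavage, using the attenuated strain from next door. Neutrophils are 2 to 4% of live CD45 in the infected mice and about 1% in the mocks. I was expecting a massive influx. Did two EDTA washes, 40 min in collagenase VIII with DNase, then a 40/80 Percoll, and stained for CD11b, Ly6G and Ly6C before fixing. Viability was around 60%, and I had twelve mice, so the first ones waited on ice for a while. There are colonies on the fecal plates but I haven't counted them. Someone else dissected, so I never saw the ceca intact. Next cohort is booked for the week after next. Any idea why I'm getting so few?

My best bet is that the ceca weren't very inflamed, so first ask next door for the strain's genotype. A SPI-1 mutant such as invG can cause little inflammation at day two, and a SPI-1/SPI-2 double mutant causes essentially none despite colonizing well. A SPI-2 single mutant such as ssaV can give a clear influx, but inflammation after streptomycin may be weak or late even with high counts, depending on your colony's microbiota.

Poor colonization comes next. Count those plates, expecting roughly 10^8 CFU per gram or more, and confirm that the strain is streptomycin resistant. SL1344 derivatives are, but 14028 isn't naturally.

The prep could also be losing neutrophils, which tolerate long processing badly, and 60% viability makes that plausible. Plot Ly6G against the viability dye without your live gate, and widen the scatter gate to include granulocytes. Many dead Ly6G-positive cells, or plentiful Ly6C-high monocytes without neutrophils, would point to handling.

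The quickest way to separate these is to ask whoever dissected whether the infected ceca were small, pale and thick-walled. If you have frozen feces or fixed tissue, run a lipocalin-2 ELISA or H&E. No inflammation with high counts implicates the strain or its pairing with streptomycin, no inflammation with low counts implicates the pretreatment or inoculum, and clear inflammation implicates the prep.

For the next cohort, include two or three wild-type-infected positive controls if your approval allows, and switch to wild type if your strain lacks SPI-1. If it's a SPI-2 mutant that colonized without inflaming, try 20 mg of oral ampicillin instead of streptomycin, 24 hours before infection and in mocks too, which tends to give earlier, stronger colitis. The strain must be ampicillin resistant, and the benefit may vary by colony, so check day-one lipocalin-2 in a few mice first.

Photograph each cecum and save a piece for histology. Process staggered batches of four with the groups mixed, rinse out the EDTA well, and try a 25 to 30 minute digest. I'd also skip the Percoll, filter, and add counting beads to get neutrophils per cecum. Rehearse on spare tissue next week, aiming for over 80% viability. If recovery stays poor, Ly6G staining on sections will measure the influx without a digest.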